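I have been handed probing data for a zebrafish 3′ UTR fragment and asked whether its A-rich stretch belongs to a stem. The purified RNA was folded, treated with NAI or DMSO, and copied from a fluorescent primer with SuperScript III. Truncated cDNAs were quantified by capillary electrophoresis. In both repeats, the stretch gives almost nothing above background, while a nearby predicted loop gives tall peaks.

The signal here comes from truncated cDNAs, so I am counting reverse-transcription stops. I would distrust quiet adenines if NAI adducts had been read as mutations by TGIRT-III, because that combination can give weak signal even at unpaired A. In stop assays, adenine normally responds strongly to NAI, and I have no reason to correct it. I will subtract the DMSO trace, normalize all bases together and fold with the adenine values included. The reproducibly quiet stretch supports pairing, and I will look for its partner strand in the model.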